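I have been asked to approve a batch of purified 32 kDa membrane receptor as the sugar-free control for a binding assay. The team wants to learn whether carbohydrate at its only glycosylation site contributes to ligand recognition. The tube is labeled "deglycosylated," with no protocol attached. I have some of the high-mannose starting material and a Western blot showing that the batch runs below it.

A quick approval could pass off receptor bearing one GlcNAc as sugar-free, undermining the binding comparison. Endo H leaves that residue, and its 0.2 kDa can visibly raise a band this size. I'll digest starting material fully with Endo H and, separately, PNGase F, then blot thin, adjacent bands in that order, followed by the batch. This resolution is not well established, so my references must separate reproducibly. If so, alignment with PNGase F supports approval, while a higher band means holding the batch. If they merge, I'll request mass spectrometry.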